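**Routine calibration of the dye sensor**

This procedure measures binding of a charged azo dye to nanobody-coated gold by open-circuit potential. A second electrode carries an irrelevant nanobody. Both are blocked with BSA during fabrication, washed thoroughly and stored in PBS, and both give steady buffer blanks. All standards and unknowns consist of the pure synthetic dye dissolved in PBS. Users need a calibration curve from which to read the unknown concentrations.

Keep the electrodes in PBS, confirm stable blanks, and subtract the control as usual. Overnight lysozyme conditioning is intended for samples containing proteins, which can shift a blocked control's potential even when they rinse away, an error that buffer blanks miss. These samples contain only a small dye and salts, so that source of error is absent.

1. Repeat buffer cycles until both potentials settle. The blank matches the samples in everything except dye, so it is a fair measure of background.
2. Match pH and salt across standards and unknowns, because either can alter surface potential.
3. Use the same incubation time, rinse and reading electrolyte throughout, so that shifts are comparable.
4. Record each electrode's change from baseline, then calculate the sensing change minus the control change. This removes shared drift, and the separate traces show any nonspecific dye adsorption.
5. Plot replicate differences against concentration, and read unknowns only within the calibrated range, because the response levels off as binding sites fill.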